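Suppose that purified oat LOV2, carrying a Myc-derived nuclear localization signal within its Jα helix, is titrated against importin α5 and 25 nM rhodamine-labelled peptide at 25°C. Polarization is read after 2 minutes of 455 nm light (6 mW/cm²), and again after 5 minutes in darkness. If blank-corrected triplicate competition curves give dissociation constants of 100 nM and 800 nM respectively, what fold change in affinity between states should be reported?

Your constants give a ratio of eight, and that represents the two states provided the light and dark periods each do their job.

At 455 nm, 6 mW/cm² is about 1.4 × 10¹⁶ photons per cm² per second. With typical flavin absorption and quantum yield, that activates LOV2 at roughly 0.1 to 0.2 per second, against dark recovery of roughly 0.01 to 0.03 per second. Two minutes is ample to reach a steady state that is around 85 to 90% lit. A reading taken within a few seconds loses little of that, and rhodamine excitation barely drives the flavin.

The other question is whether inserting the signal into Jα slows recovery enough to contaminate your dark reading. Oat LOV2 normally recovers with a half-life of roughly 30 to 50 seconds, so five minutes leaves about 0.1 to 1.5% lit. That would tighten the apparent dark constant by at most about a tenth. To hide a twofold larger switch, you would need around 7% remaining, meaning a half-life near 80 seconds. Recovery is governed mainly by residues around the flavin, and Jα changes usually have modest effects, so I wouldn't expect that. Following the return of absorbance at 450 nm would confirm it easily.

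I would report about eightfold tighter binding to importin α5 in the light, with dissociation constants of 100 nM lit and 800 nM dark. Give the uncertainty from your fits and the illumination conditions. The small residual mixing of states would make that figure slightly conservative and doesn't warrant a correction.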